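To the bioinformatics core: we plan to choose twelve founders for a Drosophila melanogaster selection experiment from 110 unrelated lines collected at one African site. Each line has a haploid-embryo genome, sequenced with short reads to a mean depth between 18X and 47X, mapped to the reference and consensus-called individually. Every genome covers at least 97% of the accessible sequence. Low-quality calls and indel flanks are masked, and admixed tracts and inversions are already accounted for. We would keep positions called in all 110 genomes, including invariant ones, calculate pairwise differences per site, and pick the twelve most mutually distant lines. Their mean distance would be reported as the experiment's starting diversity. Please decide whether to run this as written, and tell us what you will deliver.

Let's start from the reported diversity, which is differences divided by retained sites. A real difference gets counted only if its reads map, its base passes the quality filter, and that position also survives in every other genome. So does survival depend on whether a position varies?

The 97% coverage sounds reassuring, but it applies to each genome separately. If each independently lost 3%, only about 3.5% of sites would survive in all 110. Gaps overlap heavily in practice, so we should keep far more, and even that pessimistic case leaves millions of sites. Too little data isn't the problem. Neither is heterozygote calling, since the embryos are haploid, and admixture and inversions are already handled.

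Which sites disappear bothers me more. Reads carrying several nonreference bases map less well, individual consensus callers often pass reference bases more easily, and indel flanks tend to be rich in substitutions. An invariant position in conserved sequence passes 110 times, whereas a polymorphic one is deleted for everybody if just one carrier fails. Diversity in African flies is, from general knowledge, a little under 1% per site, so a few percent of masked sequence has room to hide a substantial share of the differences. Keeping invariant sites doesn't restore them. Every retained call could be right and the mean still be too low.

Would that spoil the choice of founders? It could. Unrelated lines from one site should be nearly equidistant, so small effects can decide which twelve come first. The intersection judges every pair on the same positions, but it preferentially deletes the divergent stretches that distinguish them. We'd be ranking lines on their most reference-like sequence.

Comparing each pair over the sites called in both stops the losses compounding and keeps at least 94% of the accessible sequence. Is that enough? A divergent stretch that loses most of its reads may still be called at 47X, yet be masked or read as reference at 18X. Shallow lines would then look too similar to everyone, and we might simply pick the best-sequenced twelve. Depth needs its own control, and with 110 candidates we can afford to exclude genomes.

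So we won't run this as written. We'll calculate distances over pairwise-called sites, including invariant ones, plot each line's mean distance against its depth, and choose founders only from lines above the depth where that curve flattens. If the remaining slope rivals the differences among candidates, we'll correct to a standard depth before ranking.

You'll receive the plot and cutoff, the distance matrix with its denominators, and twelve founders. Their mean distance will be the starting diversity, labelled as possibly still somewhat low because even deep genomes miss divergent sequence.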